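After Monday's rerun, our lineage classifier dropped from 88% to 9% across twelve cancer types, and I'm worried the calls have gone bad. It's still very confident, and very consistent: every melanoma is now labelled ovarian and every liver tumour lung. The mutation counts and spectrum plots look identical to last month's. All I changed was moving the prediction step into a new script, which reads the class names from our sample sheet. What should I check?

Your calls are almost certainly fine. Confident, consistent swaps suggest the new script lists the class names in a different order from training.

1. Compare its list with the training order, such as the saved encoder's classes_ in scikit-learn. Sample sheets usually give order of appearance, whereas encoders typically sort alphabetically.
2. Decode Monday's outputs using the training order. Accuracy should return to about 88% without retraining. If that list is lost, recover it from the old script.
3. If it's still wrong, run one of last month's samples through both scripts. Identical raw probabilities confirm a naming problem, while different ones point to feature order, scaling or the wrong model file.

Then save the class names with the model, always load them from there, and regenerate anything reported since Monday.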